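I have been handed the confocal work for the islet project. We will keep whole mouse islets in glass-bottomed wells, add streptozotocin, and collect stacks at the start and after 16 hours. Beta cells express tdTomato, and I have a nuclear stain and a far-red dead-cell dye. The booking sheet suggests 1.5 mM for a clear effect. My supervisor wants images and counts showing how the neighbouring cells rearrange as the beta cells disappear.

I first need to know that the neighbours will be alive. GLUT2 uptake makes that sound safe, yet 1.5 mM for this long can destroy virtually the whole islet. Selectivity is expected nearer 1 mM. That boundary is thinly documented, so I will image vehicle, 0.5, 1.0 and 1.5 mM wells before committing.

A cell without red fluorescence could easily fool me, because dying beta cells lose tdTomato. I will score every nucleus as living beta, living non-beta or dead, using the far-red dye, and leave the dead untyped. I will avoid washing, include shed cells on the glass and in the medium, and check that the stains reach the islet core.

For each type, I will take living cells as a share of everything counted and divide by the vehicle share. Starting nuclear counts will help reveal missing cells. I want a beta ratio clearly below one with a non-beta ratio around one. If both sink, I will reduce the concentration, since those images would show an islet falling apart.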